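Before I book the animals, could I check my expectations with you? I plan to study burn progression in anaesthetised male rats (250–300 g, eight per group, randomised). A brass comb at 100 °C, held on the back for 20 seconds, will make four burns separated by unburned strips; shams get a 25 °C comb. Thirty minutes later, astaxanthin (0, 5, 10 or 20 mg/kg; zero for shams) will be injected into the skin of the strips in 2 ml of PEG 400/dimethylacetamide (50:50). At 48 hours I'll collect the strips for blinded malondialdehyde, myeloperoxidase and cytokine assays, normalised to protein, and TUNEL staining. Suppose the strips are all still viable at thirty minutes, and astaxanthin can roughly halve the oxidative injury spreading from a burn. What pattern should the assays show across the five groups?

I would expect a dose-related fall in injury provided the strips stay salvageable, so I need to consider what the injection does to them. They are only a few millimetres wide, and 2 ml would flood them even if divided among all three. Could the solvent disperse harmlessly? A few microlitres might, but this is a large depot of water-free PEG 400 and dimethylacetamide, which dehydrates cells and disrupts membranes. With pressure also compromising marginal perfusion, I expect chemical necrosis that an antioxidant cannot prevent.

I also calculate 1 ml of dimethylacetamide per rat, roughly 3–4 g/kg, enough to risk serious systemic toxicity and possibly deaths.

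So I expect damaged strips in all five groups, including vehicle-injected shams, with little or no astaxanthin dose response. Malondialdehyde, myeloperoxidase, cytokines and TUNEL would probably exceed normal skin values, with a narrowed gap between shams and burns, although fully dead, unperfused strips could read misleadingly low. I would hold the booking and switch to a tolerated formulation given away from the strips, first comparing vehicle-treated and uninjected animals histologically in a small pilot. Only then would I expect low shams, high burn controls and a graded reduction towards roughly half the excess oxidative injury.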